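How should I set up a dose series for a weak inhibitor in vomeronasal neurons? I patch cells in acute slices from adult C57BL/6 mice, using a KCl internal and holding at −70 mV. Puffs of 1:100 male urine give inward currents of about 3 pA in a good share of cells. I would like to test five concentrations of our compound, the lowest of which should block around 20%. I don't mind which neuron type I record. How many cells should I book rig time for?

**Best answer:** Change the stimulus before counting cells. A fifth of 3 pA is 0.6 pA, which is comparable to recording noise. Use 10 nM 17β-estradiol 3,17-disulfate (E1050), which can evoke around 500 pA in responsive neurons. Your lowest dose would then remove about 100 pA.

Dilute it from DMSO stock on the day and match the vehicle throughout. Patch in the apical layer, and spend your rig time on screening, since anywhere from roughly one cell in ten to fewer than one in a hundred may respond.

In each responder, repeat 5 s puffs in vehicle to find the recovery interval, rundown and coefficient of variation (CV). Choose n puffs per condition so that CV × √(2/n) is below 0.07. Calculate 1 − I(drug)/I(control) against that cell's own control, and confirm washout.

The evidence for these large currents is thin and comes from mice lacking one or both copies of the type 3 InsP3 receptor gene, so pilot your strain and internal first. Call the fitted IC50 apparent, because the site of inhibition remains unknown.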